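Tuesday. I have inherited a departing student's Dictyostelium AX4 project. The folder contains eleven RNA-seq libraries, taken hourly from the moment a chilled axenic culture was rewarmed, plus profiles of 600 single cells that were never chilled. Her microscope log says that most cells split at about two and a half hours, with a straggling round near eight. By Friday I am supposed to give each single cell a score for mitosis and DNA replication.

My first impulse is to center on that tidy early burst, but her log records cleavage, and the RNA comes earlier. By hour 3 I would be collecting ribosomal growth transcripts, and my score could run backward. Could I just shift to hour 1? Some mitotic genes peak there, but few of the M/S markers of unchilled cells do. Cold probably distorts that cycle, although this is unproven.

So I need the lead-in to the straggling round. I will compare hours 5–7 with hour 3 and set aside 0–2. Hour 8 is too late, because the transcripts have already fallen.

Before committing, I will group genes by peak hour and cluster the single cells independently. Hypergeometric tests, on genes shared by both datasets, will show which hours match the cytokinesis cluster's markers and which match the growth cluster's. I will then score cells on genes that peak in the confirmed window and significantly exceed the reference.

Support for these hours is thin, so I should ask whether we have a PCNA reporter to check against.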